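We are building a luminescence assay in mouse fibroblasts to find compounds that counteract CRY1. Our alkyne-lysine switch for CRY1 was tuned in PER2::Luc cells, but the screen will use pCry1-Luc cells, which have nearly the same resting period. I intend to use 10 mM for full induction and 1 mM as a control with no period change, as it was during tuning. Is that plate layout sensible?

Make vehicle your negative control and treat 1 mM as potentially active. Your tuning cells have luciferase attached to PER2, which binds CRY1, whereas your screening cells leave PER2 intact. In suprachiasmatic tissue, that move can reveal nearly an hour of lengthening at a previously silent dose and up to double the high-dose effect. Matching resting periods do not rule this out. Support is slim and may not extend to fibroblasts, so run both cell lines through one dose series, then set your controls from the pCry1-Luc curve.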